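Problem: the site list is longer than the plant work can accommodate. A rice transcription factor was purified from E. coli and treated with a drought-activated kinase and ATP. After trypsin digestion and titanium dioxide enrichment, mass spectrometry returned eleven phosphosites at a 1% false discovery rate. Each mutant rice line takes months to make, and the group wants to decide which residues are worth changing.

Lists like this arise when enrichment collects every phosphopeptide in the tube, whatever its origin. Phosphorylation in the bacterium, contaminating kinases and carryover may all contribute traces, which are identified in some runs and missed in others. Their spectra can be excellent, so tightening the score threshold will not sort them out.

Background can make up around half of a list. The evidence for that is thin and laboratories disagree, so measure it in your own batch before making any plants.

**Remedy**

1. Most importantly, set up at least three reactions with substrate and ATP alone, and three with kinase added. Use one substrate batch and identical digestion, enrichment, acquisition and searching. Inject the controls first.
2. Count detections per site in each condition, pooling all peptides that cover it. One empty control proves little, since a site seen with probability p escapes n independent runs with probability (1 − p)^n.
3. Spike equal β-casein into every tube before digestion. Extract peak areas from all runs, even those lacking an identification, and normalise to the spike. Compare the kinase-to-control ratio with the replicate scatter.
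4. Shortlist sites that recur with kinase and are absent from controls. Treat those present in both as possible targets until quantification confirms a rise. Do not attribute unchanged sites to the kinase. List the control results beside each residue.
5. Test the shortlist by comparing radiolabelled ATP incorporation into wild-type protein and alanine mutants, including substrate-only and kinase-only tubes. Inactive kinase tests for contaminating activity, and omitting ATP shows whether background predates the incubation.
6. Inspect coverage and test poorly covered regions independently, for example by immunoblot, because real targets can be missed.

If the replicated controls show no signal, assign the reproducible sites directly to the kinase preparation. Calling any site preferred requires occupancy measurements, and its role in rice requires evidence from rice cells.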